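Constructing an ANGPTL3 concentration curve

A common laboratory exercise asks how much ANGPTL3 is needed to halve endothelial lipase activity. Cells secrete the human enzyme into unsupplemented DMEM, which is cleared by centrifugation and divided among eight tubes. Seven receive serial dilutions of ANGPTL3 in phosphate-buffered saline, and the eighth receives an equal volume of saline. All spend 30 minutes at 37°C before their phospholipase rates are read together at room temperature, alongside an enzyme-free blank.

Soluble endothelial lipase loses activity on its own at 37°C, so a valid reference must undergo the same spontaneous loss as the test samples. This condition can fail when some tubes contain heparin, whether added deliberately or brought along from harvesting. At 1 U/ml, heparin can accelerate that loss while also blocking ANGPTL3, and such tubes need a baseline of their own.

In this exercise, the enzyme was collected in unsupplemented medium and received only saline and ANGPTL3. No heparin entered the tubes, and all were warmed equally long. The saline tube thus accounts for spontaneous decay, and the ordinary calculation is correct.

Subtract the blank from each linear rate, then calculate fractional inhibition as 1 − (rate with ANGPTL3 / rate with saline). Plot these values against the logarithm of ANGPTL3 concentration, fit a sigmoidal curve, and read off the concentration that gives 50% inhibition. State the incubation time and temperature with the answer, since the extent of inhibition depends on both.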